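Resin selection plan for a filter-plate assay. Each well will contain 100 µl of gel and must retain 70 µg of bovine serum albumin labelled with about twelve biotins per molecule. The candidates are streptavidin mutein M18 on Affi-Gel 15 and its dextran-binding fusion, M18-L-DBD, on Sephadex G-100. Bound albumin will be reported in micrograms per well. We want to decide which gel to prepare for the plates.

Candidates will be ranked by tetramer density multiplied by albumin bound per tetramer, because orientation alone picks the wrong gel here. Assuming complete amine coupling, the oriented fusion binds about 1.5 times as much per tetramer but provides a third as many tetramers. Saturated fusion resin therefore holds about 0.5 mg/ml, against 1 mg/ml for amine-coupled M18. Per well, that means ceilings of roughly 50 and 100 µg, and only the latter accommodates 70 µg. We will fill the plates with Affi-Gel 15 amine-coupled at 1 mg of M18 per ml.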